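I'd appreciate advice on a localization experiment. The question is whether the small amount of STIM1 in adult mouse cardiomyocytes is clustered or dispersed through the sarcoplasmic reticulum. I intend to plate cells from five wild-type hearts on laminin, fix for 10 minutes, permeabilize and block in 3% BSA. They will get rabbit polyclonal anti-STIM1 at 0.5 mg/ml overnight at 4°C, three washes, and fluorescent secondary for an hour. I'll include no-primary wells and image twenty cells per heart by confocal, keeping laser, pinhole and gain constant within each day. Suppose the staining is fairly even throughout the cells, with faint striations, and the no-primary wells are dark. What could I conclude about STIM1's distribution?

If I imagine concluding that STIM1 is dispersed and later finding that wrong, I have to ask what the dark no-primary wells missed. They exclude autofluorescence and sticking of the secondary, but they say nothing about what the primary binds.

That takes me to the concentration. Immunofluorescence usually uses roughly 1–10 µg/ml of purified antibody, so 0.5 mg/ml is about 50 to 500 times higher. Overnight at that level, weak cross-reactions and minor antibody species in a polyclonal can produce substantial staining, which BSA and three washes are unlikely to prevent. Scarce STIM1 sites would saturate at far lower concentrations, so the excess mostly adds background. That background only has to rival the small specific signal to obscure clusters, and in a cell packed with myofibrils and mitochondria I would expect it to exceed that signal. If 0.5 mg/ml is really the stock concentration, my concern shrinks, although a scarce target still needs a specificity control.

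Do the faint striations help? Sarcoplasmic reticulum does repeat with the sarcomere, but so do Z-discs, T-tubules and contractile proteins. Antibody sticking weakly throughout a myocyte would give just this even, faintly striped appearance, and would do so reproducibly in all five hearts.

I also wonder about resolution, since closely spaced clusters below roughly 250 nm could blur together by confocal. That limits what dispersed could mean, but it is secondary to whether the signal is STIM1 at all.

I could therefore conclude neither clustering nor dispersal, and my likeliest reading is that the pattern is mostly nonspecific primary binding. I would titrate down to roughly 0.5–10 µg/ml, with nonimmune rabbit IgG at matched concentrations, and stain STIM1-knockout or verified knockdown cardiomyocytes alongside at identical settings. A second antibody against a different epitope would add support. I would interpret only the pattern that disappears when STIM1 is removed, comparing it with a sarcoplasmic reticulum marker such as SERCA2.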